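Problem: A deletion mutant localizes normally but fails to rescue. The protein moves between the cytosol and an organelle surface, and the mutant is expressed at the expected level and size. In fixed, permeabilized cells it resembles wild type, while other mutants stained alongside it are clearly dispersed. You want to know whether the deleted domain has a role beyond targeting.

The mutant may have lost most of its targeting. Processing can wash away unbound protein and highlight what little remains bound, even when other mutants look dispersed. It can also erase genuine localization.

Image fluorescent constructs live, near endogenous levels and without saturation. Define the organelle with a separate marker. For 20–30 cells per construct, subtract background and calculate 100 × summed organelle fluorescence / summed cell fluorescence. Compare with wild type before calling the domain dispensable or required. Experience varies among labs, so compare your own constructs live and processed.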